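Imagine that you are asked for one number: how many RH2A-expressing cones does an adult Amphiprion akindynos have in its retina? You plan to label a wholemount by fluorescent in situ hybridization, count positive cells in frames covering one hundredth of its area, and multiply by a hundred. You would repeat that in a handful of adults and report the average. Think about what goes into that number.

Whatever your frames miss, your total misses in the same proportion. And in this animal, hybridized retinas on the whole give lower cone densities than unhybridized ones, with more disagreement between fish. I can't tell you how much lower, because that conclusion comes from comparing maps qualitatively. Averaging more fish won't remove a bias.

So begin by using the probe to learn what to count. RH2A lights up one member of nearly every double cone, and you can recognize a double cone without any label. Next, and this is the step that matters, take fixed retinas that have never been hybridized. Lay your grid over each, count every double cone pair in a frame once, and divide the sum by the fraction of the area sampled. That is approximately your RH2A total. Don't double it, because the other member expresses RH2B.

What if you'd still like to count fluorescence? Then test it. Hybridize one eye and spare its fellow. Count the same hybridized fields with fluorescence and with brightfield, taking in the badly labelled areas along with the good, and compare with the same places in the spared eye, allowing for shrinkage. If cones are missing in brightfield, that argues for loss, and you use the spared eye. If they're present but dark, that argues for failed detection, and you improve the labelling or count pairs in brightfield. If the numbers coincide, you may use that probe's counts.

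Now, why does the undercount happen? We don't know. Perhaps photoreceptors come away during processing. Perhaps they remain, but the probe reaches them unevenly, their RNA breaks down or the image processing drops them.

Fortunately, you can get your number without settling that. Budget for the extra retinas, and report the unhybridized double cone total as your estimate of RH2A cones.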